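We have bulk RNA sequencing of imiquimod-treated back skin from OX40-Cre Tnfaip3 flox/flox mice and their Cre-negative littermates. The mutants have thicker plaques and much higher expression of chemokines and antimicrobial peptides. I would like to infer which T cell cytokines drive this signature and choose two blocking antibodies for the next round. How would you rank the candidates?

Hold off on ranking, because the signature may originate in keratinocytes. OX40-Cre is active across much of the normal epidermis and its follicles, so treat your samples as lacking Tnfaip3 in both T cells and epithelium. Keratinocytes that have lost this brake on inflammation could overexpress those genes themselves, and upstream-regulator software could still name a T cell cytokine.

Start by measuring deletion in sorted keratinocytes and T cells from untreated mice. Alleles differ in sensitivity, and the evidence for epidermal deletion is narrow. Negative OX40 staining will not settle it.

Unless keratinocytes are spared, reconstitute irradiated, congenically marked, Cre-negative recipients with Cre-positive marrow, either flox/flox or wild-type at Tnfaip3. Allow eight to twelve weeks, verify engraftment, and repeat the treatment and sequencing. Alongside, treat mutant and control recipients of wild-type marrow.

Rank cytokines using only the genes that change with donor genotype, and confirm the source by transferring purified T cells. Genes that change with recipient genotype probably reflect the epidermis and should stay out of that ranking.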